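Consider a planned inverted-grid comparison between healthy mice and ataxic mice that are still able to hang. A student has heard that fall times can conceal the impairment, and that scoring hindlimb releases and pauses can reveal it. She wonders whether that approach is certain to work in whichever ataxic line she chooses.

1. Why not just time falls and count releases as errors? In 16-week-old woozy mice, latency misses the impairment, and healthy controls release about twenty times as often, so they would rank worse.

2. Is adding blind release and immobility scores guaranteed to work? It separates those mice from controls, but other lines and ages need checking. Reading releases as better function is a best bet.

3. What should she do? She should report all three measures separately and correlate releases and immobility with beam missteps within each genotype (Spearman), adopting that reading if missteps fall with releases and rise with immobility.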